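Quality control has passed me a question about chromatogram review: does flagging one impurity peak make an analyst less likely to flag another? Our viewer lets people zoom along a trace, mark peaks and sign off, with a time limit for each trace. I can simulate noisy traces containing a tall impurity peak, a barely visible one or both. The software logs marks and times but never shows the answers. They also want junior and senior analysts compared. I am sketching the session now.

Most people would begin by telling the analysts, truthfully, that each trace has one or two impurities. But then anyone who has marked nothing knows to keep zooming, while anyone with one mark can sign off. Lone small peaks get found more often, and pairs get completed about as often as before. My baseline would rise, and the estimate of subsequent search misses could grow severalfold. Practice is unlikely to erase the influence of the briefing, since an overlooked peak just looks like a clean trace.

First, and above all, I will keep a clean trace believable. The briefing will read, "A trace may show zero, one or two impurity peaks. Mark any you see, then sign off." Signing off must work with nothing marked, and the invitation must not call these failed batches. Including some clean traces will avoid misleading anyone.

Second, I will make two copies of each two-peak trace, replacing one impurity or the other with an ordinary baseline ripple, and put the three versions in different blocks.

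Third, for each analyst I will calculate P(tall found alone) × P(small found alone) − P(both found together). The product is what independent detection predicts.

Fourth, I will pilot the session and compare total review times for hits and misses on one-peak traces, counting timeouts at the limit. Similar times suggest that people will leave empty-handed. If misses run close to the limit, especially with many false marks on noise, I will rework the briefing and the viewer.

Fifth, I will report the briefing verbatim, with one-peak and two-peak accuracy shown separately. If seniors differ from juniors only in baseline, I cannot claim that either group is worse at second peaks.

The evidence on the size of this distortion is thin and does not come from chromatograms, so my pilot matters. Even the open wording sets an expectation of its own.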